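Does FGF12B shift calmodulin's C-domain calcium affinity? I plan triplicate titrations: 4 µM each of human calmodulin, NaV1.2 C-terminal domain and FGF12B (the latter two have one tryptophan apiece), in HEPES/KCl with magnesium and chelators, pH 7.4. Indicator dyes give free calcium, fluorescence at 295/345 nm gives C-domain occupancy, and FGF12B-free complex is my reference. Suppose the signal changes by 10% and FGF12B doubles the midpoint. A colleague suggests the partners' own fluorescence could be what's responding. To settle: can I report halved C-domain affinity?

Consider what each molecule experiences during the titration. Calmodulin starts with its calcium-free C-domain gripping the channel's IQ motif. With each addition its lobes load calcium and rearrange on the channel. But human calmodulin has no tryptophan, and its two C-domain tyrosines absorb very little at 295 nm. It goes through the transition you care about essentially in the dark. The light at 345 nm comes from the channel tryptophan in your reference, and from that plus FGF12B's tryptophan in the test sample.

Could the partners be sensing calcium directly? The channel's EF-hand-like region is a poor calcium site, particularly with magnesium present, so I doubt it binds much over calmodulin's range. Your colleague's concern doesn't need direct binding, though. A partner tryptophan can feel calmodulin shifting beside it, whether the trigger is C-domain loading, N-domain loading or a subsequent rearrangement. Nor can this be a minor background, since the partners supply essentially the whole signal, including your 10% change.

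That tryptophan might happen to track C-domain occupancy faithfully, but adding FGF12B introduces a second reporter and may alter the first one's surroundings. If the ternary complex gives more weight to a weaker calcium-binding step, the midpoint could double with C-domain affinity unchanged. The dyes would still report free calcium correctly, and the triplicates would agree.

So no, you can report only that FGF12B doubles the calcium midpoint of the complex's tryptophan response. To assign it, try tyrosine fluorescence at about 277/320 nm, with calmodulin-free titrations and ideally tryptophan-to-phenylalanine partners checked for normal binding, since tryptophan will otherwise dominate there too. Calmodulin mutants disabled at sites I/II or III/IV would help identify the responsible lobe, while NMR with labelled calmodulin would follow the C-domain directly.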